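Evidence that something is still there overstates what it can still do. I met this while reading about Leishmania parasites. After certain drug treatments they keep out a death stain and stay fluorescent, yet in some lines most cultures fail to regrow. Why lines differ is unknown, but a sealed membrane is plainly only one requirement for division. Any test of one requirement leaves the others open.

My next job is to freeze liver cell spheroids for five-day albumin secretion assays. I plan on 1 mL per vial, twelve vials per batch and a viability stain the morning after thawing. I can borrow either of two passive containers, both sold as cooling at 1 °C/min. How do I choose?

Choosing by the stain would mean testing membranes when I need days of protein synthesis. Albumin output is my equivalent of regrowth, and I might approve a container that spoils it. These cells hardly divide, though, so I can't borrow regrowth as the test.

Equally rated containers can differ roughly threefold in cooling time. In stem cell hydrogels, good next-day viability can conceal lost secretion, arrested growth and delayed death, probably from fast cooling. For spheroids that's only a suspicion. I'll record four loaded runs per container with a probe in a dummy vial, aiming for about half an hour from −10 to −40 °C, then compare pilot spheroids with unfrozen ones for albumin and death on days one, four and five.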